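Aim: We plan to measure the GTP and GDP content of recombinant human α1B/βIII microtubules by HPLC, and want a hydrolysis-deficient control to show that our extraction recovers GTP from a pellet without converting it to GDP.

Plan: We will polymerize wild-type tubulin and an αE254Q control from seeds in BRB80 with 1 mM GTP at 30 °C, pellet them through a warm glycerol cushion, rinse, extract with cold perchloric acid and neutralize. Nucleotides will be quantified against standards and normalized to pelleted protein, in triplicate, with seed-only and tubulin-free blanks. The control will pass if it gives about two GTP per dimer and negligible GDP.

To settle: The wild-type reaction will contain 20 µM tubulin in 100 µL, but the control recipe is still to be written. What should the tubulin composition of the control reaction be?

Our HPLC will report GDP identically whether it formed in the lattice or in the perchloric acid. The control can therefore test the extraction only if its pellet contains essentially no GDP beforehand. Each dimer carries one nonexchangeable GTP on α-tubulin and a second nucleotide on β-tubulin, and that second one is hydrolysed using E254 from the α subunit of the next dimer along the protofilament.

This matters if we are tempted to stretch the mutant stock with wild-type tubulin. Each wild-type dimer would bring a working glutamate and should trigger hydrolysis in its neighbour, even when that neighbour is a mutant. A lattice with one quarter wild type might be perfectly stable, yet we would expect about 1.75 GTP and 0.25 GDP per dimer. That would look just like conversion during extraction. Nor should we need wild type to drive assembly, since we are supplying seeds and a lattice that retains GTP should grow readily at 20 µM.

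The seeds could contribute some nucleotide of their own, but our seed-only blank measures that. Free GTP carried over from the 1 mM reaction could disguise poor recovery, but the cushion and rinse should remove most of it, and the tubulin-free blank estimates what remains. GDP bound to the starting protein could also be built in without any hydrolysis, although a fiftyfold excess of GTP in magnesium-containing BRB80 should exchange nearly all of it. Slow residual hydrolysis by the mutant remains possible, so an unexpected GDP peak would not by itself prove the extraction was at fault. It would not undermine a pass, however.

We should make the control with 20 µM αE254Q α1B/βIII tubulin in 100 µL, with the mutant as all of the soluble tubulin and no wild type added, using the same small amount of seeds as in the wild-type reaction. We can be confident that this is the right composition for our pass criterion, and we expect close to two GTP per dimer, against roughly one GTP and one GDP for wild type.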